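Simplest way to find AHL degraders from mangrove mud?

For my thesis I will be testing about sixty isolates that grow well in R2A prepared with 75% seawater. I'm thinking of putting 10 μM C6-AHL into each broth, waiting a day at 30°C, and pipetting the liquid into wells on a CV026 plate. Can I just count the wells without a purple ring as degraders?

No, you might count all sixty. Seawater R2A can make that ring vanish after a day with no help from your isolates.

Grow them in it for 24 hours, then spin them down and remove the broth. Resuspend each pellet in 0.5 mL of 1× PBS (phosphate-buffered saline) with 10 μM C6-AHL, shake overnight at 30°C, and load the supernatants into your wells. Do exactly the same with a tube of PBS and AHL that has no cells. **Only score a run when that tube gives a strong ring.** If it fails, troubleshoot the AHL, the PBS and your CV026, then try again.

This does pick out authentic degraders, although it hasn't been tested head to head against the broth version. In your thesis, describe negatives as "not detected", since previously secreted enzymes go out with the broth.

I wouldn't switch to marine broth. It looks usable for the assay, but isolates from seawater R2A mostly won't grow there. Stay with R2A for growth, assay in PBS, and confirm your hits.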